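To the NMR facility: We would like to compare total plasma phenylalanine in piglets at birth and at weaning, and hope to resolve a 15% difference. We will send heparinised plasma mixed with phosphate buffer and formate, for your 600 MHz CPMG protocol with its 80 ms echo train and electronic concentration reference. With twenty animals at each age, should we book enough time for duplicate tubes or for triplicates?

The booking depends on whether each tube shows you the same fraction of what it holds. You want a total, but are using a measurement that suppresses large molecules along with whatever clings to them. A small molecule hopping on and off a protein loses signal during the echo train, and every replicate repeats that loss.

In human plasma, phenylalanine can read up to a third low. I would suspect something similar in pigs, and since albumin rises considerably after birth, your weanlings may lose more than your newborns. That could imitate a decline with age or conceal a rise.

Fortunately, fast exchange widens a peak in step with the signal it removes. Book single tubes for now, plus a well-shimmed, protein-free phenylalanine and formate standard, with matching buffer, temperature and apodization. In each spectrum, fit the half-height width of one phenylalanine line. Subtract its width in the standard, then subtract formate's increase over the standard, which represents shimming. Multiply the visible concentration by 1 + 0.567 × the remainder in Hz.

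Spend the spare slots on methanol extracts from several animals of each age. If the correction carries over to piglets, the two methods should agree within about 10%. Check that any remaining bias is similar at both ages, then choose your replication from the scatter of the corrected values.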